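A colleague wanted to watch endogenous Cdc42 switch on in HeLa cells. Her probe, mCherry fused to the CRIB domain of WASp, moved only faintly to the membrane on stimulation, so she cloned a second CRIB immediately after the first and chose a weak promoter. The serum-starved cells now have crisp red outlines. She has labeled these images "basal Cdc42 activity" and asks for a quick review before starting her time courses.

The outlines do not justify that label. Two adjoining WASp CRIB domains put a probe on the plasma membrane before stimulation, even with a weak promoter. The extra avidity has probably used up some of her room for a response. Amplified lipid binding could explain this, but it is untested, and the effect is known only qualitatively from one construct.

She should build CRIB–mCherry–CRIB and a single CRIB fused to dimericTomato. Both arrangements partly prevent the resting outline and relocate better than her original probe. She should image them and the original in unstimulated cells, alongside free fluorescent protein, and drop any with a strong rim.

Next, using dim cells, she should recruit the ITSN1 catalytic region to the membrane with rapamycin and record for about five minutes. Cytosolic depletion is 100 × (1 − after/before), after background subtraction. The dimer is the likely winner, losing roughly a third of its cytosolic signal. Before the time courses, she should confirm a rising membrane-to-cytosol ratio, exclude shape changes with a membrane marker, and check specificity against Rac and Rho.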